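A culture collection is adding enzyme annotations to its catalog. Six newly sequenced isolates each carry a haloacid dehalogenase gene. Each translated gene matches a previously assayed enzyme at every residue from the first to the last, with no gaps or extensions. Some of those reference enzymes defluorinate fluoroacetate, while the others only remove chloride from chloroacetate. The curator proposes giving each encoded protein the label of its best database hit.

Under fixed assay conditions, write activity as f(a, r), where a denotes active-site residues and r denotes everything else, including the C-terminus. Homologs can share a yet differ in r, so their activities can differ. That is when copying labels becomes risky and a classifier trained on full-length sequences is useful.

Here both a and r equal those of the reference, so f must be equal too. No sequence difference remains to be modeled. The curator should copy each best hit's label and cite its assay conditions. The annotation describes the protein, whose expression may vary between isolates.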